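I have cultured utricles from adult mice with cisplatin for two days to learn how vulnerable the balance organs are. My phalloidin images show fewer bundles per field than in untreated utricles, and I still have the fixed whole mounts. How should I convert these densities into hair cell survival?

A hair bundle can outlast its cell body after cisplatin, so bundle density may exaggerate survival. Expect this in several percent of cells in neonatal cochlear cultures. The rate in adult utricles is not established, so check yours.

Counterstain all the mounts for myosin VIIa and step through confocal planes beneath each bundle in matched fields. Keep only bundles attached to a body. Divide their mean treated density by their mean untreated density and multiply by 100. The share you reject in each group shows whether surface counting would have misled you.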